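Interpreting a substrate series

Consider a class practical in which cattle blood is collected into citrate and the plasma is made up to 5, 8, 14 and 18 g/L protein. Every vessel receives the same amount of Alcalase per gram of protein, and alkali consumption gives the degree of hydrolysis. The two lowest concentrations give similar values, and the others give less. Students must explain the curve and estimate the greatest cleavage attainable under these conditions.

Such data arise from diluting protein, salts and anticoagulant together, so every vessel carries equal small solutes per unit of enzyme. The dilute runs can therefore agree while both fall roughly a third short.

To estimate attainable cleavage, first dialyse cold (14 kDa cutoff) until the distilled water outside stays near its fresh conductivity. Assay protein again and rebuild the series from that value, alongside untreated controls. Expect higher, flatter values, which would argue against substrate inhibition. The controls matter because this expectation rests on few materials, and the responsible solutes remain unidentified.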